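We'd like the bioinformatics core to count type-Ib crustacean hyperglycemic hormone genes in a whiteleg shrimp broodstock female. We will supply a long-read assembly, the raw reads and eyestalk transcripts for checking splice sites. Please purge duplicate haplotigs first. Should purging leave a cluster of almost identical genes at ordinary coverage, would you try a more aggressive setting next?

Copies that look alike yet each have full coverage are probably real, but coverage doesn't reveal what they belong to. Any large element that inserts repeatedly adds its genes to the tally each time. Your species harbors a nimavirus of roughly 280 kb carrying this very hormone type, so accepting the cluster could overstate the host family, while harder purging could erase genuine sequence.

We would next test whether the expansion is one gene repeated along with an endogenous virus, which correct splicing cannot exclude. We'll align the flanks, compare them with the nimavirus, and map its consensus across your assembly. Nonoverlapping matched length divided by consensus length will estimate the viral copy number. A number close to the cluster's size is suggestive, but we'll verify each gene's position before reporting host, virus-borne and unresolved copies separately.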